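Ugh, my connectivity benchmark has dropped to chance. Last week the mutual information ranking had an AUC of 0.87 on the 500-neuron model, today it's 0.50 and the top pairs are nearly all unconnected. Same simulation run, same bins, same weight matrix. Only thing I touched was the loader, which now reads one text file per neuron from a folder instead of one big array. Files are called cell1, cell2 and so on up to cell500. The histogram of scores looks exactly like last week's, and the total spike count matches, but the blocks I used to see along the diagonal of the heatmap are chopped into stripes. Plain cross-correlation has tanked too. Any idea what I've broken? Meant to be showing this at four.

Your loader is almost certainly reading the files in alphabetical order: cell1, cell10, cell100, cell101 and so on. The neurons then no longer line up with the weight matrix. That leaves the score histogram and spike total intact, chops the blocks into stripes and sends both methods to chance.

Print the first ten filenames in the order they're loaded to confirm. Then build the names from the numbers, for example `files = [f"cell{i}.txt" for i in range(1, 501)]` in Python, adjusting the folder and extension. Remember that cell1 belongs in row 0.

You don't need to recompute the mutual information before four. Take the file list in the order the faulty loader used and extract each cell number into `ids`. Then use `order = np.argsort(ids)` and `fixed = scores[np.ix_(order, order)]` to reorder both axes, leaving the weight matrix alone. The blocks should return, along with the AUC of 0.87.

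If they don't, compare each neuron's spike count with last week's array to find any remaining mismatch, or just use the old array and loader for today's talk.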